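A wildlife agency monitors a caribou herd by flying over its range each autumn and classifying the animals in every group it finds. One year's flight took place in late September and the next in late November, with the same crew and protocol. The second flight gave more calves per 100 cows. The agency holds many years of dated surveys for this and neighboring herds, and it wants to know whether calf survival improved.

An observed calf:cow ratio depends on which animals are found, and it can rise through autumn even while calves die.

Question 1: Does the later flight make the apparent improvement conservative?

Answer: That cannot be assumed. Mothers may join visible groups later than other cows, leaving calves underrepresented in September whoever does the counting. This explanation is untested, so the agency should look for the seasonal pattern in its own records.

Question 2: How can the flights be made comparable?

Answer: Fit ratio = intercept + b × day of year + c × year, with a random intercept for herd, separately for growth and decline periods. Check that date and year are separable. Choose a reference day within the sampled range, then calculate adjusted ratio = observed ratio − b × (survey day − reference day).

Question 3: When is the improvement convincing?

Answer: It should persist at both confidence limits of b, even if b is nonsignificant, with sampling error included and spring pregnancy rates accounted for. Otherwise, report that a change in survival is not established.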